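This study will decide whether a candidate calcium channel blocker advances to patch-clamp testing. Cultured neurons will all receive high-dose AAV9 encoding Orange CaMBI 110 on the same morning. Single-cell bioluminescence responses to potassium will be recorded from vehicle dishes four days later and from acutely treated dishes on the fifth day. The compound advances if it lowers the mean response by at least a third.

The treated dishes get an extra day of expression. By day 5, overexpressed Orange CaMBI 110 can form widespread puncta, leaving cells fluorescent but weakly luminescent and unresponsive. An inactive compound could then pass as a blocker.

We will therefore interleave both groups on day 4, staggering transductions if two sessions are needed. Because that timing is provisional, we will count puncta daily from day 3. Punctate cells will be excluded before responses are examined, with fractions reported by group. Only diffuse cells will inform the decision, and heavily punctate cultures will be replaced and imaged earlier.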